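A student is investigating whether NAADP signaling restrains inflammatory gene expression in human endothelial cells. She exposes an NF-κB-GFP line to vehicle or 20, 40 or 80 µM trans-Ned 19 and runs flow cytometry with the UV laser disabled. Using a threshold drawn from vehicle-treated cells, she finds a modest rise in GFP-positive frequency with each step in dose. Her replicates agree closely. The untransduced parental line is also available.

**Question 1. Has she shown that the drug activates the reporter?**

She has not. Trans-Ned 19 is a UV-excited fluorophore, but disabling that laser does not guarantee a clean GFP channel. Cells containing the compound can pass the vehicle threshold without making GFP. Because this background grows with concentration and recurs whenever the experiment is run, neither the trend nor its reproducibility establishes activation.

**Question 2. How should she repeat and analyze the experiment?**

Above all, each concentration needs its own threshold. She should expose parental cells to vehicle and to 20, 40 and 80 µM alongside the reporter cells, matching stimulation, incubation time, washing and cytometer settings. She should leave UV and its channels unused and look for compound signal in every other detector.

Next, she should find the 99.5th percentile of GFP-channel signal in each parental sample. Reporter cells at 40 µM are scored against parental cells at 40 µM, and likewise for the other conditions. Any intensity she reports should have the same-dose parental median subtracted on a linear scale, because the compound also adds to true GFP signal.

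**Question 3. How can she tell whether the revised answer is sound?**

She should measure f, the fraction of treated parental cells above the vehicle threshold. If f rises as much as the reporter frequency, background could account for everything. Assuming real positives clear that threshold, their fraction is approximately (observed − f)/(1 − f), which should resemble her separately gated result. If parental cells never shift, a shared threshold is acceptable. This local check matters because evidence for the interference comes from just one laboratory.

Real activation can coexist with background. She should test any remaining increase by ELISA for an NF-κB target and with BZ194, another antagonist, at about ten times the concentration. She should also monitor proliferation, which high doses may suppress.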